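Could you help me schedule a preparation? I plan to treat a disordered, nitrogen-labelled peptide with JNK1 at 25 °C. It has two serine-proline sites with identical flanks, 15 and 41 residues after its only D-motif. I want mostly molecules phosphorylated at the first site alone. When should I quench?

Your schedule needs a gap between two reactions, and only their distance from an anchor is there to create it. A flexible tether can bring near and far targets to an enzyme about equally well, leaving their local chemistry to set the pace. Your sites are locally identical, so expect them to fill almost together. With equal, independent rates, no quench time gives more than a quarter of the species you want.

From roughly 13 to 43 residues downstream of the D-motif, JNK1's order depends mainly on the acceptor and its flanks, with serine faster than threonine. Position matters chiefly in that upstream sites are strongly suppressed. Change the far serine to threonine, keeping its proline and flanks.

Results from other labs are mixed, so run a pilot NMR time course before booking the preparation. Fit each site to p(t) = 1 − exp(−kt) and calculate r = k_fast/k_slow. When the early site reaches 90%, the late one will be at 68% if r is 2, or 21% if r is 10. If your measured ratio gives acceptable purity, quench at about 2.3/k_fast.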